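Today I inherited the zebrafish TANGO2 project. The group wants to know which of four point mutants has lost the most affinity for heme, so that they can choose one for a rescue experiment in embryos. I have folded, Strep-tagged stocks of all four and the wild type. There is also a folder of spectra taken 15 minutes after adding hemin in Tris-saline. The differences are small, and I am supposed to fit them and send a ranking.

Small differences like these can arise when every sample is read before much complex exists. Given ferric hemin alone, a TANGO2 protein may show no Soret peak until more than four hours have passed. With dithiothreitol (DTT), it can show a bigger one sooner. Fitting this folder might rank noise or binding speed, and we could choose the wrong mutant.

My first job is therefore a six-hour comparison with and without reductant. Little is known about the timing in animal homologs, and mutations could shift it, so I will follow all five proteins.

I will put each at 10 µM in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, with either no DTT or 5 mM fresh DTT. Then I will add 10 µM hemin, newly dissolved in DMSO. Both conditions need protein-only and hemin-only tubes aging beside them, because DTT and air can damage heme. I will carry a nonbinding protein through as well.

Everything stays in a dark box at 20 °C between 300–600 nm scans, taken at the start, at half an hour, and on each hour. Subtracting both buffer-corrected controls will isolate any growth near 412 nm. I want the better condition and a wait long enough for every binder to level off. If even the wild type stays flat, I will try anaerobic dithionite before ranking anything.

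Only then will I set up individual tubes spanning 0–30 µM hemin, wait that long, and fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Here P and H are total protein and heme, and S = P + H + Kd. Saturation around 10 µM would support 1:1 binding. I will cross-check the order by tryptophan quenching, corrected for light absorbed by heme.

The group will get apparent Kd values with two cautions. DTT could act through cysteines or iron coordination, so I cannot claim ferrous selectivity. Slow binding in a tube also cannot establish trafficking in embryos.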